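Can a buffer pass its own control and still distort an experiment? In mildly acidic broth, concentrated phosphate alone may leave bacterial growth untouched, yet make an organic acid far more inhibitory, possibly by raising ionic strength. Showing that a background ingredient is harmless by itself says little about its effect alongside the treatment.

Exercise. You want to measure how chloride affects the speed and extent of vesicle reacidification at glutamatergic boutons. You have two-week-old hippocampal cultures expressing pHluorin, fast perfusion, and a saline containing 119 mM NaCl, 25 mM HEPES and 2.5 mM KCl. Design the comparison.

Solution. The recipe contains a strong buffer that one would naturally leave alone. A burden that a healthy system carries easily can stop a weakened one. Read HEPES for phosphate, and chloride withdrawal for the acid, though the mechanisms differ. Low chloride probably caps proton delivery, so buffer caught inside the vesicle leaves it too alkaline, exaggerating chloride's importance.

Holding HEPES constant is thus an inadequate control. Gluconate gives a plateau at 25 mM HEPES but not at 5 mM, and methanesulfonate allows full recovery even at 25 mM. Test both substitutes and chloride at both concentrations. For extent, fit an exponential with a free plateau. For speed, apply pH 5.25 MES saline straight after stimulation and fit the decay of the protected signal. Expect slower acidification to be the effect common to every low-chloride bath.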